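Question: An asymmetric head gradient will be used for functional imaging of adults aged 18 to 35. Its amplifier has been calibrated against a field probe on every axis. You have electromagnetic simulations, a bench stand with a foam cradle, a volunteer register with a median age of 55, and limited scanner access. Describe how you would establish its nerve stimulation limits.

Model answer: Amplitude error is the first worry, but the probe calibration addresses it.

The real difficulty is that the most accessible test conditions differ from those of use. Such differences bias each output according to its own sensitivity, so success with one output cannot certify another.

Here the register is too old, and cradle errors probably run footward because the shoulders stop inward movement. Both raise thresholds, particularly on the left-right axis, where a centimeter can add roughly 20 mT/m. Bench limits could therefore allow unwanted facial stimulation.

Because this axis can be much more stimulating in the scanner than bench work or simulation predicts, even with the others in rough agreement, it gets priority for scanner time. I would recruit 20–30 people aged 18 to 35, place them at deepest insertion in the actual RF coil, and measure glabella offset on localizers. At several rise times I would increase amplitude to first sensation, repeating at 2 and 4 cm footward. I would fit a logistic model including age and offset, keep nonresponders, and set limits below the median for young participants at the deepest position.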